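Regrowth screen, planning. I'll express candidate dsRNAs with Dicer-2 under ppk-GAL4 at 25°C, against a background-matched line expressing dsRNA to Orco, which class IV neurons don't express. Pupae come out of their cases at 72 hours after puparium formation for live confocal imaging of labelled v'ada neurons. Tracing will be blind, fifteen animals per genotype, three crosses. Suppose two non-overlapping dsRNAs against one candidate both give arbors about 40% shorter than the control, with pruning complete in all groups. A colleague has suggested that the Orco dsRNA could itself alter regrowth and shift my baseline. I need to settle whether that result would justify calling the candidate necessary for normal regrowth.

I'll first work out what the Orco dsRNA would have to do to create this result. If the candidate knockdowns were really normal at 60 units of length, the control would have to be inflated to 100, an overgrowth of about 67%. Even a 10% inflation would leave the knockdowns about 34% below the true baseline. If Orco dsRNA instead slowed growth, I would be underestimating the candidate's effect.

Is that much overgrowth plausible? There is no Orco transcript to remove in these neurons, so it would need an accidental target whose partial loss greatly accelerates growth. That seems unlikely. A general burden from processing dsRNA would more probably hinder growth, and it would be shared by the candidate lines. The control also carries a UAS hairpin, so competition for GAL4 and loading of the silencing machinery should be roughly matched. That makes it a better baseline than the driver alone.

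Could the candidate dsRNAs be acting on other genes? Either might, but two non-overlapping sequences would each need an accidental target giving a similar defect. Their shared intended target is a much simpler explanation.

I also want to check the timing. Pruning finishes within roughly the first day after puparium formation, and regrowth is under way during the third, so at 72 hours I am measuring an arbor that is still growing. A delayed start and slower extension could both shorten it, but either is abnormal regrowth. Complete pruning means leftover larval branches aren't distorting the lengths.

So yes, I would call the candidate necessary for normal v'ada dendrite regrowth, reporting that two independent dsRNAs each reduced arbor length by about 40% at 72 hours with pruning intact. The Orco control is suitable as planned. I would only need a later timepoint to claim that the deficit is permanent.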